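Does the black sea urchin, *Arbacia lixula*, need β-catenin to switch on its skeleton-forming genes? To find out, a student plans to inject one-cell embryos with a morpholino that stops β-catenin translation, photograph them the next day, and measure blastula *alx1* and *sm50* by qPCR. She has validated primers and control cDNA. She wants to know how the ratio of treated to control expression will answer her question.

Start with what produces that ratio. Let fertilization occur at time zero, with synthesis at rate s until a complete block at time T. Assuming a constant decay rate k, the newly made protein remaining at a later time t is

P(t) = (s/k) × (1 − exp(−kT)) × exp(−k(t − T)).

This vanishes only when T is zero. Fertilization makes s large, and k is probably smallest in skeletogenic micromeres, so even a short delay can leave enough protein there.

A ratio near one thus has two explanations: the gene needs no β-catenin, or it already received enough. The second holds in *Paracentrotus lividus*, where some 20 minutes of translation gives roughly normal skeletogenic transcript levels. Photographs cannot decide, because gut formation requires hours of synthesis and either block animalizes the embryo.

It follows that she must set T to zero by injecting unfertilized eggs. She should compare later-injected and untreated siblings, using reduced *foxA* and *gcm* to confirm knockdown. Loss confined to the egg-injected group means dependence satisfied by brief production. The model is simplified, and the interval for *Arbacia* needs its own measurement.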